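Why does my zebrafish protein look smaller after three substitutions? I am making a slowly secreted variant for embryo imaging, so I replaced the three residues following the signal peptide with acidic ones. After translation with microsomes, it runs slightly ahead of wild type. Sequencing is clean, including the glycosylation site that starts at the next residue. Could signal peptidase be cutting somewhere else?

Suspect a missing glycan, worth 2–3 kDa. Acidic residues there can block glycosylation despite normal cleavage and an intact sequon, whereas wild type can be glycosylated even beside a working export receptor motif. Reports are mixed, so test your variant.

Mutate the acceptor asparagine to glutamine in both constructs and compare proteinase K-protected bands on a long gel. If your variant matches both standards, below wild type, it is cleaved but unglycosylated. Endo H should then lower only wild type. If your variant drops too, it has a glycan.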